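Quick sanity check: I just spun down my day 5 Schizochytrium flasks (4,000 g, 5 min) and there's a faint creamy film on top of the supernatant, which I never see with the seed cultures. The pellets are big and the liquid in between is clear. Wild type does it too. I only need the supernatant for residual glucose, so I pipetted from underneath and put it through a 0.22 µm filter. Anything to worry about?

No, that's normal. The film is almost certainly oil from a few broken cells, along with some cells fatty enough to float. By day 5 they're loaded with lipid, whereas seed cultures are still lean. Pipetting from underneath and filtering was right, and your glucose reading won't be affected. Freeze the filtrate if you aren't assaying it today.

If you also use the pellets for dry weight or lipid, a faint film is a negligible loss. Should it ever become a thick layer, collect it with the pellet so you don't lose your fattiest cells.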